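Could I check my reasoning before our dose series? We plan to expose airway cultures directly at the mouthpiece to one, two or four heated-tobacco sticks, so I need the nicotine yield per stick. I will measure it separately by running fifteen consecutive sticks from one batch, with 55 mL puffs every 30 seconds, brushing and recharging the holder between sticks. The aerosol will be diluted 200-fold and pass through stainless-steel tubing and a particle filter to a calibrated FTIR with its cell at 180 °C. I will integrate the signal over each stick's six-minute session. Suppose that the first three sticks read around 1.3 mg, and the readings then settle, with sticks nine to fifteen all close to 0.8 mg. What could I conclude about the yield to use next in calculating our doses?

It is tempting to discard the first sticks as conditioning and take 0.8 mg, but our cultures will sit at the mouthpiece, while the FTIR sees only the nicotine that survives dilution, tubing and filtration.

If clean steel were adsorbing nicotine until it saturated, we would expect readings to start low and rise. Carryover between sticks should also push them upward. Ours fall, so ordinary conditioning doesn't justify choosing the plateau.

Could the yield really be falling? Variation within one batch shouldn't follow running order, and brushing and recharging largely remove residue and battery depletion as explanations. Old nicotine in the line or a drifting baseline could inflate the early readings, though either should also show between sessions.

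That leaves what happens in transit. Nicotine leaves the mouthpiece largely in droplets containing water and glycerol. Dilution encourages it to evaporate, but doesn't guarantee that it stays in the gas phase. We know the cell is at 180 °C, but that tells us nothing about the tubing or filter. If those are cooler, glycerol could accumulate there and absorb nicotine vapour from later sticks. Losses would then grow with use and might level off, giving us a repeatable but low reading. Calibrating the FTIR cell wouldn't reveal this, and even a clean filter could remove some nicotine, so 1.3 mg could be low too.

We therefore can't adopt either number yet. Let's collect undiluted aerosol directly at the mouthpiece, using the same puffing regime and a fresh glass-fibre pad with a backup vapour trap for each stick, then extract both and measure nicotine by GC or LC. We should include early and late sticks in a fifteen-stick run, so that any real device drift shows up.

I expect a steady yield nearer 1.3 mg, possibly higher, though I'm only moderately sure that deposits explain the decline. The mouthpiece value is the one we should multiply by one, two and four for the nicotine delivered.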